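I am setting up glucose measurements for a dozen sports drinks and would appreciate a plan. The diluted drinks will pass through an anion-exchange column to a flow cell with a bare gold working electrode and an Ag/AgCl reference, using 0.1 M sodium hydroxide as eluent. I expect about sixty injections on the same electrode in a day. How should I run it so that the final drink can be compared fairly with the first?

Your signal arises as glucose oxidizes directly on gold in alkali. Reaction products accumulate on the metal, so detection at one constant potential gradually loses response. The usual answer is to oxidize the surface briefly and then reduce it back to active gold.

Nickel-rich Pt/Ni electrodes reused in neutral solution need different care. They lose current despite their hydroxide-generating pulse, and are held at −0.2 V versus Ag/AgCl for 60 s after each scan, before the solution is changed. You have bare gold in sodium hydroxide, however. There is no nickel to foul or reset and no local pH shift to undo, so ordinary anodic cleaning is right.

1. Prepare fresh, degassed eluent and protect it from air, since absorbed carbon dioxide shifts retention times.
2. Load the detector's standard carbohydrate waveform. A conventional version starts at +0.05 V versus Ag/AgCl for 400 ms, collecting signal during the last 200 ms.
3. Follow this with +0.75 V for 200 ms to clear adsorbed products as the gold oxidizes.
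4. Finish with −0.15 V for 400 ms to reduce the oxide. Repeat the waveform continuously and let the baseline settle before injecting.
5. Inject a blank and at least five glucose standards, then fit peak area against concentration over the linear range.
6. Filter the drinks and dilute them into that range. Confirm with a mixed standard that glucose separates from the other sugars present.
7. Inject each drink in duplicate, with a midrange standard after every ten injections as routine quality control.
8. Convert the areas to concentrations and multiply by the dilution factors.

Go ahead with all sixty injections on the one electrode, using the standard anodic cleaning waveform throughout.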